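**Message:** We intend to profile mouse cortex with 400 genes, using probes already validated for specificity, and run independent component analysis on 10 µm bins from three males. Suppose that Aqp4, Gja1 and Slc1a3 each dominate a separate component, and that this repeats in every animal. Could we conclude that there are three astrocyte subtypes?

**Reply:** Off-target binding is what a reviewer would probably raise first, and your probe validation covers it.

The weak point is inferring separateness from samples that each capture so little. Things with a common origin can seem independent when they are rarely caught together, and repeating the sampling repeats the illusion.

Your bins would hold slivers of astrocytes, one containing Aqp4 and another Gja1. Probably through this sparseness, a single population can split into gene-by-gene components, so you would risk overcounting subtypes.

That result alone would therefore not support the claim. With a panel this size, cell-sized bins can generate one-gene components, while bins around 40 µm recover astrocytes as a multigene signature. Reanalyse at 10, 20, 30, 40, 60 and 90 µm, counting the genes in each component whose standardized loadings reach |z| ≥ 3. Choose a width clear of the range where one-gene components surge, and pursue a subtype only if it has several coherent contributors of its own there.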